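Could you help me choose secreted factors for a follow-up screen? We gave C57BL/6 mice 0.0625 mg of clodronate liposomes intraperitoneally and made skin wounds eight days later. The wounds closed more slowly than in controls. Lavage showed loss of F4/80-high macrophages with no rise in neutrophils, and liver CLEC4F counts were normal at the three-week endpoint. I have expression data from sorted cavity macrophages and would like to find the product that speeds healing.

Data like yours can arise when several macrophage populations are lost and some refill before anyone looks. Liposomes drain from the cavity through lymph into blood, and even your dose kills most Kupffer cells within a day. Monocytes replace them and acquire CLEC4F, restoring the count. Low neutrophil numbers say nothing about this spread.

Before screening, establish that you have profiled the responsible cells.

1. Repeat the treatment with 12.5 µl of 5 mg/ml stock made up to 250 µl with PBS. This dose remains useful for limiting inflammation.
2. Collect lavage, liver and omentum from treated and control mice at 24 hours, on wounding day and at the endpoint. The first collection exposes losses that refilling conceals.
3. Gate Kupffer cells as F4/80-high and CD11b-intermediate, leaving TIM4 out of the gate because newcomers initially lack it. Report total numbers and the TIM4-positive fraction. A normal total with a lower fraction indicates replacement.
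4. Separate omental macrophages by CD102 before comparing TIM4, since most TIM4-positive cells normally belong to the CD102-positive subset. Evidence for partial omental loss is indirect, so your own measurement matters.
5. If you follow healing for many weeks, confirm origin with fate mapping or shielded bone marrow chimeras. Recruited cells can gradually gain TIM4.
6. Test for rescue by returning 100,000–200,000 purified congenic cavity macrophages eight days after depletion. Compare healing with depleted mice given vehicle and with undepleted controls. Locate the donor cells too, because they can enter the omentum after depletion.

Let the rescue decide whether you screen. If healing recovers, your expression data are a reasonable source of candidates. Until then, describe the delay as an effect of macrophage depletion across several tissues. Whether replacement Kupffer cells alter healing is unknown, and a screen confined to cavity products could miss the cause entirely.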